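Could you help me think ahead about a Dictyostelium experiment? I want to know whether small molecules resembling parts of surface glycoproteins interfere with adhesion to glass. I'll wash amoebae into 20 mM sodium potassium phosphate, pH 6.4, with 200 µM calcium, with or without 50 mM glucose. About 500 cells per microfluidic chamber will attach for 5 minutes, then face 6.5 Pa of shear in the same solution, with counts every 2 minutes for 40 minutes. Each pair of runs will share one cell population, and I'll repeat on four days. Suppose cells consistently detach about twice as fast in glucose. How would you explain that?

Let's imagine we conclude that glucose interferes with adhesion and turn out to be wrong. What could paired runs on four days have missed? Glucose changes the solution as well as the contact, and pairing cannot separate those effects.

Osmolarity is the main candidate. We go from roughly 45 to 95 mOsm, which sounds large as a ratio. To mislead us, that would have to shrink or round the cells enough to double their detachment rate. But both solutions are more dilute than ordinary axenic growth medium, and the familiar rounding and cortical stress response is usually provoked with a few hundred millimolar solute. Here we mostly expect the contractile vacuole to have less water to expel. A small contribution is possible, but osmotic shock is an unlikely main cause.

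Could we simply be pulling harder? At this concentration glucose raises viscosity by only about 2 to 3%, so shear at the same flow rate barely changes. Detachment would need an implausibly steep force dependence to double.

We would therefore read the result as glucose weakening adhesion to glass, most plausibly by competing with weak, nonspecific interactions between surface glycoconjugates and the substrate. Needing 50 mM fits that picture, although it does not identify a sugar receptor or show that adhesion strength has halved. To firm up the mechanism, we can check that contact area is preserved and try a nonmetabolized glucose analogue. Sorbitol would be an ambiguous osmotic control, since its hydroxyl groups could compete in the same way.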